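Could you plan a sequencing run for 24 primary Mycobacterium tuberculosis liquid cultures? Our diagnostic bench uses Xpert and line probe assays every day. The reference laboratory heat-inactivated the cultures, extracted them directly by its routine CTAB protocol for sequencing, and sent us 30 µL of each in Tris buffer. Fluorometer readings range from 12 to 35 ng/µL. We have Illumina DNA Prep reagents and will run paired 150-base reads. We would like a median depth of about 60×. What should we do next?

Go ahead with standard library preparation. Extraction chemistry needs its own pilot when a diagnostic lysis reagent is borrowed for sequencing. GenoLyse can work after precipitation and bead clean-up despite its alkali, whereas Xpert buffer extracts can fail despite high yields. Your cultures went directly into an established CTAB protocol and met neither reagent. You have no need for another extraction or a compatibility trial.

1. Check the tube labels against the sample sheet, assign unique dual indexes, and add a water blank.

2. Take 150 ng of each extract and bring it to 30 µL with nuclease-free water. Your weakest sample needs 12.5 µL, so every tube holds enough for a repeat.

3. Tagment with the bead-linked transposomes, stop the reaction, and wash the beads as the manufacturer directs.

4. Amplify with the index primers, using the cycle number specified for that input. Perform the kit's two-sided bead purification.

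5. Measure library concentrations by fluorometry and inspect the size profiles. Expect a few nanograms per microlitre or more, with fragments around 500 to 600 bp. The blank should contain no appreciable library.

6. Allocate the reads. The ceiling on mean depth is reads × read length × mapped fraction ÷ 4.4 million bases. Four million 150-base reads, assuming 80% mapping, give about 109× before losses. Median depth will be lower, but this leaves room above your 60× target. Request about 96 million individual reads, or 48 million pairs, for the batch.

7. Pool the libraries in equal molar amounts, dilute to the instrument's recommended loading concentration, and sequence.

8. Trim adapters, check for foreign DNA, and map to H37Rv. Record the mapped fraction, median depth and breadth of coverage for each culture. Add reads for sound libraries that fall short, and remake any failed library from the remaining extract.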